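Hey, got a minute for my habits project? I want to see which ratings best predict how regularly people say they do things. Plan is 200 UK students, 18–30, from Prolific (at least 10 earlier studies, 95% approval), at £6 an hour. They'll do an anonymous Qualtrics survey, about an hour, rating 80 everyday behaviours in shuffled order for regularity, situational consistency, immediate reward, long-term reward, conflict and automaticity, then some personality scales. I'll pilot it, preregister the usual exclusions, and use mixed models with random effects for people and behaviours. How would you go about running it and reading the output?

The workload is 80 behaviours times six ratings, or 480 judgements per person. Allowing ten minutes for instructions and personality scales leaves roughly six seconds each, which is repetitive but feasible.

Careless responding is the first concern. If 10% of people answered randomly, correlations would shrink by roughly a tenth, generally preserving their order. Reordering clearly different predictors would require much more carelessness, or fatigue concentrated on one measure. With screened participants, shuffling, a pilot and preregistered exclusions, that is unlikely, and there is little reason to expect a laboratory sample to give a different answer.

The second concern is overlap between predictors. Consistency and automaticity may correlate strongly, making their separate coefficients harder to interpret. Even a correlation of 0.7 between two predictors only increases their standard errors by about 40%, which is manageable with up to 16,000 person–behaviour observations. It mainly matters for close rankings.

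The plan is sound to run. Use the pilot to check timing and wording, including what to answer for behaviours never performed. Give each rating its own block, counterbalance the order, and budget about £1,200 plus fees, piloting and replacements. Standardise the ratings, centring predictors within each person for the main analysis, and fit crossed participant and behaviour effects with random slopes where supported. Personality can enter afterwards as a person-level predictor or moderator.

Each coefficient then gives the expected difference in reported regularity per standard deviation of that rating, holding the others constant. Present confidence intervals and simple correlations alongside, and test coefficient differences directly before naming a winner. A strong correlation with a small coefficient indicates shared information. The resulting ranking shows what best predicts self-reported regularity in these students, without establishing what causes habits.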